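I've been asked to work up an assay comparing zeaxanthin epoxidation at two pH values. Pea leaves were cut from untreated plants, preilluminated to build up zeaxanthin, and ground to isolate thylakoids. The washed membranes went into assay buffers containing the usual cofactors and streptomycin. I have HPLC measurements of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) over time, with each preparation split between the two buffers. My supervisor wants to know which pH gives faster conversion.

The streptomycin makes me pause. When intact leaves take it up before light stress, they can hold on to zeaxanthin even though their Fv/Fm matches that of controls. With such leaves I would need a water-treated pigment series before calling any rate normal.

But that slowing appears to be indirect, possibly a response to blocked photosystem II repair in the leaf. The drug is not known to inhibit the epoxidase when added to isolated thylakoids. These plants were untreated, and the membranes first met streptomycin after washing, so the concern doesn't apply. I can analyse this as an ordinary enzyme assay.

I'll convert each sample to its de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), and plot that against time. Then I'll fit the early, roughly linear decline and take the difference between the two pH values within each preparation. Independent preparations are my replicates. I'll send back the mean paired difference with its confidence interval and read it as the effect of pH.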